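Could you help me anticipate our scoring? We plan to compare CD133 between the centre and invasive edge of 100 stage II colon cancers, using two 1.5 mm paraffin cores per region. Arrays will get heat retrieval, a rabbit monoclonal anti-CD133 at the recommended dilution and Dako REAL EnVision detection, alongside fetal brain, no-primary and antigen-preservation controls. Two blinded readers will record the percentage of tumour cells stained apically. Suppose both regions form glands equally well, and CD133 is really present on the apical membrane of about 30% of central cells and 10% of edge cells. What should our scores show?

I'm asking what differs between centre and edge apart from CD133. With an apical score, my first thought is architecture, since cells without a lumen have no readily scorable apical surface. Here both regions form glands equally well, so they offer the same opportunity to score positive.

Next I wonder about antibody sticking to mucus or luminal debris and mimicking an apical rim. The no-primary control wouldn't reveal that, and fetal brain only shows that the stain can work. Nor would it cancel exactly, because the edge has more negative cells available to be miscalled. If a tenth of negative cells were falsely scored in both regions, I'd get 37% and 19%, which compresses the ratio but leaves most of the gap. To erase the gap, over a fifth of negative edge cells would have to be miscalled with none miscalled centrally. I see no reason for such selective sticking with comparable glands and a properly diluted monoclonal. Shed CD133 can also stain luminal contents, but readers counting stained cell membranes should largely be able to exclude those deposits.

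I also consider fixation, since the centre and edge of a resection can meet formalin at different times. That would have to hide about two thirds of the positive central cells to level the scores. With heat retrieval and satisfactory antigen-preservation controls, a loss that large is unlikely.

I therefore expect scores averaging about 30% centrally and 10% at the invasive edge, a paired difference of roughly 20 percentage points. Individual tumours will scatter because the cores sample patchy staining, and a few may reverse, but the central excess should be clear across 100 cases. I'd go ahead as planned.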